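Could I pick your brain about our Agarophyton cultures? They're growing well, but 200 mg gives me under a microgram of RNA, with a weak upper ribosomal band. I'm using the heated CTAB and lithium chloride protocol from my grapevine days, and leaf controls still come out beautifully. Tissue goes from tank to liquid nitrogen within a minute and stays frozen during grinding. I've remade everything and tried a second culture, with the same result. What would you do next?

I'd switch to guanidine lysis and a silica column. Your leaf controls and fast freezing largely clear the reagents and handling, so the likely problem is how this protocol suits an agar-producing red alga. These often give several times more RNA, in better condition, by the guanidine route. CTAB earns its place in phenolic-rich grapevine and brown seaweeds, but abundant polysaccharide alone is no reason to use it.

Use a standard plant kit such as RNeasy Plant on 50 mg, without heating. Spin out the debris before loading, treat with DNase on the column and elute in 30 µL.

There are three suspects behind your current result:

- Lengthy handling probably gives RNases time to act, whereas guanidine inactivates them quickly. Heat can worsen degradation and swell agar, but dropping it alone is unlikely to rescue the yield.
- LiCl recovers dilute RNA poorly, and binding directly to a column avoids that loss.
- The weak upper band may not mean general degradation. Some organisms have a natural break in their large rRNA that separates on heating, though I wouldn't assume that here. Run the same RNA with and without two minutes at 70 °C. Loss of the band only after heating, without smearing, suggests a break, while a smear in both points to degradation.

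Species and culture condition matter, so divide one batch of powder between the kit and your current protocol, in triplicate. Measure by Qubit and run equal amounts on a gel, looking for an upper band at least as strong as the lower, and use the kit extract for the band test. Take young tips and blot them well, since surface seawater adds weight and salt.

If the lysate clogs the column, use less tissue. Failing that, mix 100 mg with 1 to 1.5 mL of CTAB buffer and fresh reducing agent for 10 minutes at room temperature, spin out the debris, extract twice with chloroform and finish on a cleanup column. If the RNA is intact but scarce, pool two or three lysates onto one column. A few hundred nanograms of good RNA is already enough for RT-qPCR and many library preps.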